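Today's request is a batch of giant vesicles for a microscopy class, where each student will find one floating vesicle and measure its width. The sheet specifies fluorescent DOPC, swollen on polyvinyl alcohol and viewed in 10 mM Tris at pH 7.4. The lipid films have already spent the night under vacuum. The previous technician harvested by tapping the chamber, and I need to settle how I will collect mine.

I will release the vesicles by tapping the chamber gently, just as the previous technician did. That choice depends on the buffer. Tapping causes trouble at around 150 mM NaCl, where vesicles develop as crowded hemispheres fixed to the film and come away in packed clusters. That is when a sparse lipid film and gentle pipetting are needed. My sheet specifies only 10 mM Tris, in which DOPC forms separate, closed spheres that detach singly. I have no reason to remake the films or change the harvest.

I will add 1 ml of buffer and allow about an hour at room temperature. A quick look at the film, and then a few micrometers above it, should show distinct spheres. While they grow, I will treat the viewing chambers with 3 mg/ml beta-casein for five minutes to keep the vesicles from bursting on the glass.

Then I will tap, transfer with a cut tip and check one chamber for intact, single vesicles before the students arrive.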